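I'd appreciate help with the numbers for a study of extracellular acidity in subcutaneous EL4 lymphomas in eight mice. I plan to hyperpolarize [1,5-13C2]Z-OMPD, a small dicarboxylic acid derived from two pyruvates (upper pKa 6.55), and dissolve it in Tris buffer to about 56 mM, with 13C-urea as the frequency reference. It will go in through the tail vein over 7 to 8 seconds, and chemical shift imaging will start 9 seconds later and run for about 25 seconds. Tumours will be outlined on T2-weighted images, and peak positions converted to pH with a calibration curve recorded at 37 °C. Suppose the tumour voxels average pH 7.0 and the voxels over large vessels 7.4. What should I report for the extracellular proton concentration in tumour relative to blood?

Report an extracellular proton concentration about 2.5 times that of blood: roughly 100 nM in tumour against 40 nM in blood. The difference is 0.4 pH units, and 10 raised to the power 0.4 is 2.5.

Calling the reading extracellular assumes that the probe stays outside cells during imaging, which is reasonable here. At pH 7.0, about three quarters of it is dianion and nearly all the rest is monoanion, so passive entry is very slow. Transporters would have to take up a large share in the roughly 40 seconds available, and the hyperpolarized signal is weighted towards the start of that window. Even if a tenth of the signal came from cytosol at around pH 7.2, the reading would rise by only about 0.02 units, slightly understating the acidity.

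Calculate the tumour-minus-vessel pH difference for each mouse, take the mean and confidence interval across the eight animals, and convert those to ratios. Both pH values lie within the useful range of a probe with a pKa of 6.55.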